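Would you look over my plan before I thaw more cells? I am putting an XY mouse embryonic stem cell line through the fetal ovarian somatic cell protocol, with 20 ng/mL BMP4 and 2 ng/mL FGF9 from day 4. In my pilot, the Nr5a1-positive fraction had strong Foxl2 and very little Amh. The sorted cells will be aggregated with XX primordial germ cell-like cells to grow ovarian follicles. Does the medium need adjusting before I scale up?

Treating low Amh in an XY culture as a failure would lead you to remove the very cells you need. That profile is a problem when the goal is Sertoli-like cells. In that case, you would add 20 μM of the WNT inhibitor IWR1 on day 4, retain BMP4 and FGF9, and harvest around day 8.

Your cells are going to support ovarian follicles, so you want pre-granulosa-like cells. High Foxl2 with little Amh fits that fetal identity, and it is the normal outcome of this protocol even in XY lines.

Scale up with the medium unchanged. Keep the early induction steps, switch to 20 ng/mL BMP4 and 2 ng/mL FGF9 on day 4, and leave out IWR1. Sort on your usual ovarian schedule and confirm Foxl2 in each batch. Then aggregate the cells with your germ cell-like cells as planned. Markers alone do not prove function, so check that follicles form in a small set of aggregates before committing the whole batch.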